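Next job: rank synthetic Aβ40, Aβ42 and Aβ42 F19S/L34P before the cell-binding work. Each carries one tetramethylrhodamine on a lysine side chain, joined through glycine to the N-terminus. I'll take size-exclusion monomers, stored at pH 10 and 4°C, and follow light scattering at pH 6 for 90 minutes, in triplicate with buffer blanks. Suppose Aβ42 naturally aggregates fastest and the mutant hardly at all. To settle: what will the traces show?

Light scattering needs particles that grow appreciably within the observation time, so I first ask whether 90 minutes is enough. Fibril assays at neutral pH can take many hours, but pH 6 is close to Aβ's isoelectric point, where association is much faster at ordinary micromolar concentrations. Size exclusion and cold alkaline storage should give a comparable, largely monomeric start.

The usual assay also assumes an unmodified, colourless peptide. Tetramethylrhodamine is hydrophobic and can stack, so could it make all three aggregate alike? It would have to override both Aβ42's extra hydrophobic residues and two strongly disruptive substitutions. One dye, identically placed on the flexible N-terminus away from the aggregating core, may shift rates but is unlikely to do that. Its absorption and fluorescence are avoidable by measuring well away from its roughly 550 nm band, and matched concentrations keep any remaining effect similar.

I expect the traces to follow the natural ranking: Aβ42 rising fastest, Aβ40 rising more slowly or modestly, and F19S/L34P staying near the buffer baseline. That ranks the aggregation of the labelled peptides at pH 6, without establishing that the particles are fibrils, and is a sound basis for the cell-binding work.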